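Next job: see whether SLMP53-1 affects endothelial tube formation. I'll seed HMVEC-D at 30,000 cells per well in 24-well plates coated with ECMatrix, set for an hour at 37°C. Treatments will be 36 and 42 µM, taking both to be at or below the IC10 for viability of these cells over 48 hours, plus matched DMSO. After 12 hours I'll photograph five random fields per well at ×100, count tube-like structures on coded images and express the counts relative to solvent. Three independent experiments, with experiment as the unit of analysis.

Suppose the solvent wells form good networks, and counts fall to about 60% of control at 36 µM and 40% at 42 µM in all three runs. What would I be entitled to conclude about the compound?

I could conclude that SLMP53-1 inhibits tube formation by HMVEC-D in vitro, by about 40% at 36 µM and 60% at 42 µM, at concentrations with little effect on viability. That is evidence of anti-angiogenic activity in this assay.

Could the missing tubes just reflect dying cells? For that, the compound would have to kill or disable a substantial share of them within 12 hours. Both doses are at or below the level that costs 10% of viability in these same cells over 48 hours, and my exposure is only a quarter as long. Any loss should therefore be a few percent, about 10% at worst, which is too little to explain counts falling by 40 to 60%. Slower proliferation would also contribute little, since networks form over this period mainly through cells moving, elongating and joining up.

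Matched DMSO accounts for the solvent, good control networks show that the cells and matrix worked, and random fields with coded images guard against counting bias. I'll average the five fields per well, plot the three experiments individually and test log counts with experiment as a blocking factor. The larger drop at 42 µM is consistent with concentration dependence, although two close doses do not define a curve.

For the write-up: "SLMP53-1 reduced endothelial tube formation to approximately 60% and 40% of solvent control at minimally cytotoxic concentrations of 36 and 42 µM, respectively."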